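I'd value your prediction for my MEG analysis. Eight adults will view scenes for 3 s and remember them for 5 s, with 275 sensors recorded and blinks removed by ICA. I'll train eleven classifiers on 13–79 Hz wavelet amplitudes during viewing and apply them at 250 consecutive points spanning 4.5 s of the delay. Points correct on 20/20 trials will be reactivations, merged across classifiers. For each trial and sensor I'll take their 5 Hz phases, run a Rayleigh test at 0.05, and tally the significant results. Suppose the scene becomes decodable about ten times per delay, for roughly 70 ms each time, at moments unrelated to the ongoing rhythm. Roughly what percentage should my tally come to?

My starting point is that events unrelated to theta should give 5% significant tests, but the Rayleigh threshold is calibrated against independent phases, so I need to see whether these qualify. The 250 points over 4.5 s are 18 ms apart, so each 70 ms episode contributes about four consecutive reactivations. A 5 Hz rhythm advances only about 32° per step, so those four phases span roughly 100° and point much the same way. The test sees about forty observations when there are only ten independent episodes.

How much does that matter? Four unit vectors spaced by 32° sum to a length of about 3.2, giving a squared length of about 10.5, whereas four independent vectors average 4. Random episode timing makes the ten summed vectors point in random directions, but it does not undo their extra length. The Rayleigh statistic, the squared resultant divided by the number of points, therefore averages about 2.6 instead of 1. With a threshold near 3 and an approximately exponential distribution, I get a rejection probability of exp(−3/2.6), or about 0.32.

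I wonder whether pooling would wash this out, but every trial and sensor carries the same bias, so averaging only makes the inflated figure more stable. Merging classifiers does not remove adjacent points, and counting the same point more than once would make matters worse.

I would expect your tally to be roughly 30%, perhaps 25–40% depending on episode lengths, with no true theta locking at all. To bring it back to about 5%, I would use one phase per episode, such as its midpoint. Alternatively, I would compare against surrogates that relocate each episode independently while preserving its duration. Shuffling individual points would destroy the clustering and leave the same false excess.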